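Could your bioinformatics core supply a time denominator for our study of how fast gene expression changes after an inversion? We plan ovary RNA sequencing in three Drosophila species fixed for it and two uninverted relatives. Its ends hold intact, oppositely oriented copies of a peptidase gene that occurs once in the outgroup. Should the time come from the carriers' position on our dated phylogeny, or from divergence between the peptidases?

Your rate depends on starting the stopwatch at the right event. A timer that was already running adds years during which the process under study had not begun, and so makes it look slow.

The peptidases have been diverging since they were duplicated. If that was twice as long ago as the inversion, your rate would be halved, and you might conclude that expression responds only sluggishly to rearrangement.

We recommend the phylogeny. Although these copies look like products of staggered breaks, an inversion cutting between an older tandem pair leaves them in the same positions. That is too common to assume away, and the pair could have formed after your outgroup branched off.

We will bracket the inversion between the three carriers' common ancestor and their split from the nearest noncarrier, and you should calculate the rate at both limits. We will also align the breakpoints with the uninverted region. Shared intergenic sequence and truncated genes, together with a divergence date inside the bracket, would justify using that date. Failing that, it is only an approximate maximum age.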